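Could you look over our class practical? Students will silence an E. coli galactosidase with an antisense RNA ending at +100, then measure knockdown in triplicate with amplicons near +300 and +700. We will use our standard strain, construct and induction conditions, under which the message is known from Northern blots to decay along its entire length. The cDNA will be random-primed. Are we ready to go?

Your two assays both infer what happens at one site from RNA farther along, and a shared inference can make two wrong answers look convincing. Antisense sometimes depletes its binding site while leaving the rest, possibly as a stable cleavage product. Both amplicons would then understate knockdown. Experience varies between labs, so in an uncharacterised system you should check with primers on either side of the antisense boundary.

That error needs downstream RNA to survive, however, and the Northern blots have already answered the question for this message under these conditions. Because it disappears throughout, downstream amplicons report its loss fairly. Run the practical as written, and have students calculate the fraction remaining for each amplicon as 2^(−ΔΔCt).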